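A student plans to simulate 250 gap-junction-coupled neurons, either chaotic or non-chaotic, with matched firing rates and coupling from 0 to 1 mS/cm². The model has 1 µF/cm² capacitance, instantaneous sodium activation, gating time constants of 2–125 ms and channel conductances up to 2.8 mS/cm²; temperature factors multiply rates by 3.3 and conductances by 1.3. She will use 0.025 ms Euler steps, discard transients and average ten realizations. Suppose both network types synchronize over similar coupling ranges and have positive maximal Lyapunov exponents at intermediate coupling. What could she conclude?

If her conclusion proved wrong despite consistent realizations, I would look at the integrator, since every run shares its error. Could Euler stepping manufacture chaos here? The fastest gate has an effective time constant of about 2/3.3, or 0.6 ms, which spans 24 steps. The largest conductance becomes about 3.6 mS/cm², giving a membrane timescale near 0.3 ms, or roughly 0.1 ms with several channels fully open. Instantaneous sodium activation sharpens the upstroke, but these modest conductances limit its speed.

Coupling could also make the equations stiff. Euler becomes unstable at decay rates above 80 per ms, whereas ten neighbours at maximal coupling would add at most about 20. She would need several dozen strong connections per cell to approach trouble, and it would be worst at the highest coupling. Individual chaotic trajectories will diverge, but averaged synchrony and exponents are much less sensitive. Halving the step would probably just nudge the boundaries.

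I think she can conclude that, in this model, single-cell chaos has little effect on the coupling range for synchronization and is unnecessary for network chaos, which emerges at intermediate coupling even among non-chaotic neurons.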